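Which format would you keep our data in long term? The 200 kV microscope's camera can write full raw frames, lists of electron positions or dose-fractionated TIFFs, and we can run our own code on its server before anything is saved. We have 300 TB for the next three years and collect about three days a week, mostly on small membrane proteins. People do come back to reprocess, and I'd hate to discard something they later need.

I would keep the electron lists as the long-term master copy. They preserve fine timing and subpixel positions, so people can later change the fractionation or sampling and redo polishing, which matters for small membrane proteins. TIFFs fix those choices at collection, and full raw frames would fill your storage far too quickly.

Your budget is the catch. Three days a week for three years is about 470 days, or roughly 0.5 TB a day with 20% headroom. At an illustrative 0.5 to 1 GB per movie and 4,000 movies a day, even lists would exceed that four to eight times, so measure a typical session and set a retention policy now.

- Keep lists on disk for about six months, then move worthwhile datasets to tape or institutional cold storage, ideally as two copies with checksums.
- Use the server to compress losslessly and flag empty holes, crystalline ice and failed exposures. Delete only clear failures, since mediocre movies may become usable.
- Save a few raw movies, darks and flats monthly and after camera changes. Lists cannot be recounted, so these let you test better counting algorithms.
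- Generate TIFFs as disposable working copies.
- Archive gain references, defect maps, acquisition metadata and final particle coordinates alongside the movies, and deposit published datasets in EMPIAR.

Since you can run your own code, consider also saving each event's summed intensity and size, plus footprints for the minority covering about five or more pixels. On sensors designed for 300 kV, weak tails can pull these events' centroids away from the entry point. Spreading each one's count evenly over its footprint, with centroids for the rest, reduces high-frequency noise and may help small particles align. If you can only store points, use the brightest pixel for large events and flag them for downweighting at high frequency. Expect a modest gain at 200 kV, and check it and the cutoff on your camera by comparing FSCs from one dataset counted both ways. Pixel patches for every event are an option for especially valuable projects, although they cost several times more space.

Compressed TIFFs at about 1 e/Å² per fraction are the better choice if cold storage is unavailable and they prove substantially smaller. I would accept that modest loss before deleting whole useful datasets. Before committing, take one list dataset through your entire pipeline, including polishing, to confirm that it works without proprietary software.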